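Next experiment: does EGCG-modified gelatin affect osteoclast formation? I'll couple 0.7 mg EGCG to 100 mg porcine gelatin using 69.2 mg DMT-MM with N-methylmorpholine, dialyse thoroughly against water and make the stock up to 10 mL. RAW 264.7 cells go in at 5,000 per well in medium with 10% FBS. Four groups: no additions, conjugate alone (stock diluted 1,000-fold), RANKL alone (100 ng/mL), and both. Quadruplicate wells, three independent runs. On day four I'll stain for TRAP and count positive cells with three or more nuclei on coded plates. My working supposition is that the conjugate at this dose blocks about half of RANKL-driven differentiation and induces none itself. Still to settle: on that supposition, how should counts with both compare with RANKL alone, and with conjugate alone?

Your stock contains at most 70 µg/mL EGCG, so the wells receive up to 0.07 µg/mL, about 0.15 µM, on roughly 10 µg/mL gelatin. That is a low dose, but your supposition already grants its activity, so the question is whether the counts would reflect it.

One possibility is that leftover DMT-MM or N-methylmorpholine reduces cell numbers and exaggerates the inhibition. Without any dialysis, DMT-MM would reach roughly 25 µM in the wells. However, it and its by-products are small and water-soluble, so thorough dialysis should reduce them by orders of magnitude. They are unlikely to matter. The gelatin is also a tiny addition beside the several mg/mL of protein from serum.

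The other is that osteoclast counts don't track differentiation exactly. When fusion is very advanced, many cells merge into a few giant ones, so partial inhibition can leave the count unchanged or even raise it. That would require the RANKL wells to be dominated by merging syncytia or already dying. Day four is a normal reading time for RAW 264.7 cells at this dose, usually at or just before the peak, so I would expect counts to remain a fair guide. Extensive merging would be obvious when you score the plates.

On your supposition, wells with both should contain about half as many TRAP-positive cells with three or more nuclei as wells with RANKL alone, and clearly more than wells with conjugate alone. Conjugate alone should resemble no additions, at or near zero. For illustration, if RANKL gives 100 per well, expect roughly 50 with both and none to a few in the other two groups. That would show inhibition by the conjugate, although attributing it specifically to EGCG would take a similarly processed gelatin control.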